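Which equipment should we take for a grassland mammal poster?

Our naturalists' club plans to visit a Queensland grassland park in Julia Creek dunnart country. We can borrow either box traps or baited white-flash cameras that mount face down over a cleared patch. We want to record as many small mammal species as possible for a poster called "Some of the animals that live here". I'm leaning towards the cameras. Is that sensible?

Yes. In this grassland those cameras pick up more species than box traps, and they are better at finding planigales and long-haired rats.

They cause trouble when someone is after one particular animal and takes its failure to appear as evidence that it isn't there. With bait left for a month or two, they confirm Julia Creek dunnarts only about a tenth as often per night as freshly baited traps, in very round terms, even while other mammals fill the memory cards. Not every lab gets the same result, so anyone arguing for absence should first check both devices on ground the dunnart is known to occupy.

Your aim, though, is the longest list you can get, and a poster of "some of the animals" makes no claim about what is missing. Every identifiable photograph counts towards that aim, and an overlooked species makes nothing on the poster false. You have no need for a calibration exercise. Borrow the cameras, and list every species you can identify with confidence.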